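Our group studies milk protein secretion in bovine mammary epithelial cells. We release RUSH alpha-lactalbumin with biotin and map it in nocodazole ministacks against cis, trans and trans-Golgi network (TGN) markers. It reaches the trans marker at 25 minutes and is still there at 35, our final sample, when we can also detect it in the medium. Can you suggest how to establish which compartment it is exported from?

Your last sample is probably too early. Alpha-lactalbumin could be concentrating in the TGN already, while molecules still arriving from the ER pull the combined signal back onto the trans marker.

Make later sampling your priority. Collect at 60 minutes, and afterwards if the ER still holds cargo, provided you can measure Golgi fluorescence. Look for the signal moving on towards your TGN marker.

Repeat the 35-minute sample for immunogold electron microscopy. Use GM130 to find the cis side, recognise the TGN by its tubules and vesicles, and calculate each compartment's share of gold across more than 15 stacks. Separate cis and TGN maxima would explain the apparent halt.

Also insert a furin site that gives a visible band shift, then blot successive lysates and media. Passage is supported if cells contain mostly precursor and medium contains only product. Furin works in later compartments too, so require agreement with both kinds of microscopy.

Experience varies among labs and comes largely from HeLa, so verify this in your bovine cells. Pinpointing where carriers bud requires correlative light and electron microscopy.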